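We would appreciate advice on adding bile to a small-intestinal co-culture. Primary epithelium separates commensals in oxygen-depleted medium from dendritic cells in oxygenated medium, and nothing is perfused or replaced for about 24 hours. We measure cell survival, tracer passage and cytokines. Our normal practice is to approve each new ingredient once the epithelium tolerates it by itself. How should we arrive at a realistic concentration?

What stands out is that live bacteria will share an unrefreshed, hypoxic chamber with the bile. There, commensals can multiply until the barrier breaks, and bile that is harmless in air can become lethal. Together, however, they can spare the epithelium, so approving ingredients individually could rule out a usable concentration.

1. Assemble everything from the outset, including immune cells, the intended inoculum and the oxygen gradient.
2. Prepare 0, 2, 4 and 8 mM bile salts at a 4:1 ratio to phosphatidylcholine, with a matching bacteria-free series.
3. Score live/dead staining and tracer permeability, supported by cytokines and viable counts of each strain by viability qPCR.
4. Approve any dose at which the full culture stays within replicate variation of hypoxic wells lacking bile and bacteria. Treat single-ingredient wells as explanatory only.
5. Use the approved dose nearest 4 mM, the approximate fasted concentration. An untested reduction risks overgrowth.

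Why the protection occurs is unknown, and the supporting data are sparse. Rerun this series when you change donor or community, introduce flow or extend the exposure.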